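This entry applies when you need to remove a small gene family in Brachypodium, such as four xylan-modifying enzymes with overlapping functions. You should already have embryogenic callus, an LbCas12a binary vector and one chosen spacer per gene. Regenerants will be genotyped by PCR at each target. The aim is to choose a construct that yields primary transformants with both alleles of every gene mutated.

Most people first try a compact array behind a strong promoter. In rice, that often leaves alleles unedited, even with ribozymes at the array's ends.

1. Give the guides their own strong Pol II cassette, and fill it with tandem hammerhead-crRNA-HDV units by Golden Gate. Near-complete biallelic editing in rice depends on having both the separate promoter and the ribozymes around every guide.
2. Build a compact version with identical spacers as a check. Findings vary among labs, and a ranking from rice callus at 32 °C may not transfer to Brachypodium or cooler culture.
3. Regenerate at least 30 independent lines per construct, because a handful reveals only gross failure.
4. Sequence the amplicons and record each site as wild type, monoallelic, biallelic or chimeric, since an edited plant can retain a working allele.
5. Choose the construct with the highest fraction f of lines biallelic everywhere, because those are the plants you need.
6. Produce at least ln(0.05)/ln(1-f) lines in future runs, which gives a 95% chance of recovering one.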